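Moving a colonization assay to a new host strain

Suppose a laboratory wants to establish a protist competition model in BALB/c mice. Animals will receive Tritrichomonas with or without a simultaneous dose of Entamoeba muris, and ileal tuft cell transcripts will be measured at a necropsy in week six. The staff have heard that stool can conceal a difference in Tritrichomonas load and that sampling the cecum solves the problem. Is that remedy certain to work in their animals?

It is a reasonable expectation that needs checking in this strain and at this time point. In C57BL/6J mice, four weeks of simultaneous co-infection leaves fewer Tritrichomonas copies in the cecum and fewer tuft transcripts in the ileum, yet fecal copies do not fall. Expression follows the cecal value and has no clear relation to the fecal one. The loss of protists probably accounts for most of the weaker response, with room for altered succinate delivery or partial tuft cell suppression.

The check costs little when a necropsy is already scheduled. Take cecal contents, feces and distal ileum from each animal, and quantify Tritrichomonas by 18S ribosomal DNA qPCR against an amplicon standard curve. Plot Pou2f3 and Sucnr1 against each burden separately, then plot fecal against cecal copies. Cecal succinate is too loosely tied to burden to replace this measurement, and qPCR of ileal contents often fails in naturally colonized mice.

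The laboratory should save cecal contents in week six and examine those paired samples before adding any animals solely for cecal sampling.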